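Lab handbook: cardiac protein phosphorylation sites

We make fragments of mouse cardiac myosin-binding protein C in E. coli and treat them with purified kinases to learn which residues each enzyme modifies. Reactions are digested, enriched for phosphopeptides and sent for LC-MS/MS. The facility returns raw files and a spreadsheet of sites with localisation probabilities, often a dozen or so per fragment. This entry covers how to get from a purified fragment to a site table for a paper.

Protein made in bacteria can give confidently identified phosphosites without any added kinase, and these appear in some runs but not others. They may make up as much as half of a list, and search scores cannot reveal their origin. Findings differ among laboratories, so measure the background for each preparation.

1. Split one batch into at least three reactions with kinase and three without, all containing ATP. This replication matters most, because a single control can easily miss an intermittent site.

2. Add equal β-casein to each before digestion, so that you can correct for recovery.

3. Digest, enrich, measure and search all samples identically, since enrichment is what makes traces visible. Inject controls first, or use blanks between runs, to limit carryover.

4. Count detections per site and condition, pooling all peptides covering the site. The chance of missing a site in n independent runs is (1 − p)^n, where p is its detection probability. For p = 1/3 and n = 3, that is 30%.

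5. Extract peak areas from every run, because an unidentified peptide may still be present. Normalise to β-casein and compare the kinase-to-control ratio with replicate scatter.

6. Call reproducible sites absent from controls kinase-dependent. Call apparently increased sites possible targets until quantification confirms the rise. Leave unchanged sites unattributed, and print control results beside every site. If controls are clean, assign reproducible sites directly to the kinase preparation.

7. Verify key sites with radiolabelled ATP on wild-type and alanine-mutant fragments, which counts only new phosphate. Include substrate-only and kinase-only reactions. Inactive kinase tests for contaminating activity, and omitting ATP tests for pre-existing phosphate.

8. Check sequence coverage and probe gaps independently, for example by immunoblot, because real targets can be missed. Site preference requires occupancy measurements, and conclusions about heart cells require cellular evidence.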